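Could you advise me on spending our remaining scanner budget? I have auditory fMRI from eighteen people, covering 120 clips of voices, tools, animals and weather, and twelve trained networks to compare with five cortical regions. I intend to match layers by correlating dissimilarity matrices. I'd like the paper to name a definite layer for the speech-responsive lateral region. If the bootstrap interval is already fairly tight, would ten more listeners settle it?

More listeners would only reduce sampling noise. In auditory fMRI, your approach, representational similarity analysis (RSA), agrees only weakly with regression about best layers, although each replicates closely for group averages across networks and regions. Scanning cannot remove that systematic difference.

Work with your eighteen first. For each person, z-score units and voxels, build dissimilarities as one minus Pearson correlation, and pick layers by Spearman correlation. Then predict every voxel from each layer's time-averaged activations using cross-validated ridge regression. Take the layer with the most noise-corrected explained variance, then the region's median. Convert both choices to depths between 0 and 1, and average over people.

Correlate two halves of nine listeners across your 60 network-region pairs, separately per metric. Then correlate RSA depths with regression depths. If this falls well below both reliabilities, the method is shaping your assignments.

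Test regional differences within network under each metric. Expect lateral cortex to come out deeper than primary for networks that outpredict a standard spectrotemporal model. Headline whichever ordering both support, and present the exact layer as metric-specific.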